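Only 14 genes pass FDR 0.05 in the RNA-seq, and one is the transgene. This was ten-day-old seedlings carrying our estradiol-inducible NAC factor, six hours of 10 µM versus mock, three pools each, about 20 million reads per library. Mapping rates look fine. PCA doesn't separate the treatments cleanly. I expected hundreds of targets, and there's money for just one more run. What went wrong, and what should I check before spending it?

My best bet is weak or uneven induction. The transgene can pass FDR while reaching only a modest level, or being induced in only part of the seedling. Your depth is adequate, and six hours is usually enough for direct targets, so I wouldn't pay for more reads.

These are the causes I'd consider, in order:

- Induction may be weak or patchy. Look at normalised transgene counts in each library. On plates, roots often respond best while shoots supply most of the RNA. Submerge the seedlings in fresh estradiol, harvest the responding tissue, or use a stronger line.
- Noise or one bad sample may be hiding the response. Those same counts will expose a swap or failed induction. If the PCA follows plate or harvest day, add that to the model, provided it isn't confounded with treatment. This could rescue your existing data.
- The line may be leaky. High transgene counts in mock would mean targets are already on. Compare with wild type by qPCR, and choose a tighter line if so.
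- The protein may be inactive. Some NACs are membrane tethered or need a stress signal or partner. Check for a predicted C-terminal transmembrane segment, and blot if the protein is tagged. You may need a truncated version or the relevant stress.

Look at the other 13 genes too. If they are mostly upregulated and biologically plausible, you probably have a real but underpowered response, and ready-made markers. Use three or four in a qPCR pilot at 0, 3, 6, 12 and 24 hours, in two lines, with roots and shoots separated.

Sequence only once those targets rise reproducibly, using the earliest strong time point. I'd use four or five replicates harvested at the same time of day, plus estradiol-treated empty vector or wild-type controls, dropping to 10 to 15 million reads if that helps pay for them. Test that very RNA by qPCR before submitting it.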